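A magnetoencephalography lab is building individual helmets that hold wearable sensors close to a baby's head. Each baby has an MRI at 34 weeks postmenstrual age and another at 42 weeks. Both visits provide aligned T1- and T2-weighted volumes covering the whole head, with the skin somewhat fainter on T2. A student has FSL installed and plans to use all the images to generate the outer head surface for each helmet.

**These are neonatal scans with faint T2 scalp edges. Why does that matter?**

Adding T2 to Betsurf can nearly double mean scalp error and more than double the 95th percentile, at either age. Weak contrast is the suspected cause.

**What should the student do?**

Threshold T1, maximising w0 × w1 × (m0 − m1)² (each side's voxel fraction w and mean intensity m). Fill the mask and extract its boundary.

**Would T1-only Betsurf suffice?**

Expect similar averages but larger worst errors. Evidence is limited, so check both against hand tracings.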